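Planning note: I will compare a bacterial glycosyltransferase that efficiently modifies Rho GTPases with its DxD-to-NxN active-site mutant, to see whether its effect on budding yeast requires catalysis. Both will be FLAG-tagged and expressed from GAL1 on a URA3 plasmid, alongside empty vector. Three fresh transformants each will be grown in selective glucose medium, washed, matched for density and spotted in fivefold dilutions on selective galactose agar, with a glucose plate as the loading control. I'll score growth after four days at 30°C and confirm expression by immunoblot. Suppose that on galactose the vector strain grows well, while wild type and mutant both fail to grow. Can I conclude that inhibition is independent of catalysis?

Your controls deal with the ordinary explanations. Good growth of the vector strain shows that the galactose medium works and the host can use it, the glucose plate checks loading and viability, and three fresh transformants make a stray mutation unlikely. The immunoblot will establish that both proteins are made.

The inference also requires that the mutant be inactive at the dose the cells receive. The DxD motif helps bind the metal ion and sugar nucleotide, and replacing the aspartates with asparagines usually reduces activity greatly, but need not abolish it. GAL1 gives very strong expression, your enzyme is efficient, and its likely targets, including Rho1 and Cdc42, are essential and of modest abundance. If the wild type could modify most of that pool in a minute, for example, a mutant a hundred times slower would do so in about one yeast generation. With more enzyme to spare, a much larger defect could be hidden.

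Your readout cannot reveal such a difference, because once both strains fail to grow, it is saturated. The fivefold dilutions vary the number of cells while leaving the enzyme dose per cell unchanged, and equal FLAG bands say nothing about activity. Toxicity through target sequestration, membrane binding or misfolding remains possible, but it would give the same plates as residual catalysis.

So no, there is a real risk that the mutant still inhibits growth by glycosylation. I would run the comparison with graded expression, for instance using an estradiol-responsive GAL system, and check Rho modification in the mutant-expressing cells after a short induction. If the wild type inhibits at much lower protein levels, catalysis contributes. Independence would be supported if the two inhibit at similar levels while the mutant leaves Rho detectably unmodified.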